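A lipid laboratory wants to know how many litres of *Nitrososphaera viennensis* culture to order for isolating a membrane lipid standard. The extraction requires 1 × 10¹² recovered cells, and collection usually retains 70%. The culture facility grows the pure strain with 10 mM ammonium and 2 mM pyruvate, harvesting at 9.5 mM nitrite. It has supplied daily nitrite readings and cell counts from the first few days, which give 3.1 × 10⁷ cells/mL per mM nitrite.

The volume follows from V = Q/(rX), where Q is the number of cells required, r is the recovered fraction, and X is harvest density. The main uncertainty is X, so consider how it arises.

Each mole of ammonia oxidized gives about one mole of nitrite. While that oxidation supports growth, X = X₀ + Y(N − N₀), where N is nitrite, Y is yield, and the subscript marks starting values.

Oxidizing cells also produce peroxide, which consumes pyruvate. Pyruvate demand therefore rises with the ammonia oxidized, although cell carbon comes from CO2. When pyruvate runs short, X can stop rising while N continues, and the equation fails without any warning in the nitrite curve.

This leads to the following procedure.

1. Add up all ammonium, including feeds, and supply at least half as much pyruvate. The facility should use 5 mM and check for bacteria, which pyruvate encourages.
2. Obtain Y by dividing the early increase in cells by the increase in nitrite.
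3. Measure cells through to harvest. If they flatten while nitrite climbs, restore the ratio and confirm renewed growth by counting.
4. Use the measured final density as X. For an undersupplied culture with no final count, use the last measured density or a known plateau.

Extrapolation would give about 2.9 × 10⁸ cells/mL and an order of roughly 5 L. With the present recipe, however, expect a ceiling near 1.8 × 10⁸. Then V = 10¹²/(0.70 × 1.8 × 10⁸) mL, or about 8 L. The smaller order would leave the extraction more than a third short.

Order 8 L unless counts in the revised medium justify less. The ratio rests on limited evidence and its exact minimum is unknown, so ask for a late count either way.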